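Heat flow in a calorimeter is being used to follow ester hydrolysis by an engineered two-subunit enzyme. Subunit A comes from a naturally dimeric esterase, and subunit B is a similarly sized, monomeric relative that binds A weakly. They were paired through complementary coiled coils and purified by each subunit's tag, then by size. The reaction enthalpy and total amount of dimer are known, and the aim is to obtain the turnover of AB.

Heat flow divided by reaction enthalpy and moles of dimer gives k_obs, an average over every dimer present. Stable AA can survive all those purification steps, potentially rivaling AB in abundance.

With independent species and AB fraction f, k_obs = f × k_AB + (1 − f) × k_AA. Heat alone cannot separate these terms.

If only AA and AB occur, an average dimer holds 2 − f copies of A and f of B. Their molar ratio R therefore gives f = 2/(R + 1). Determine R by quantitative mass spectrometry, run AA alone identically, and calculate k_AB = [k_obs − (1 − f) × k_AA]/f.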